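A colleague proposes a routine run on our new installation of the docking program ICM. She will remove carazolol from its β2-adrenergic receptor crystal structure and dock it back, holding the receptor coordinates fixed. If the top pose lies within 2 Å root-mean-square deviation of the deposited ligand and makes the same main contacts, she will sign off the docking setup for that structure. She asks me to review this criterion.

Go ahead, and judge the run by agreement with the crystal as proposed. Redocking asks whether the preparation and settings can recover an observed binding mode, and the deposited ligand supplies the answer.

Pose agreement does mislead in a neighboring task. When β2-adrenergic or adenosine A2A pockets are remodeled around a ligand and then screened with ICM, some models that reproduce the crystal pose are worse than the original structure at ranking binders above presumed nonbinders. Some with different poses are better. Someone choosing among those pockets can lose the best one by insisting on a match.

Here the receptor coordinates stay fixed. There is one pocket, and she is verifying its setup, so there are no alternative screening models to discard. Grouping models by their contacts or benchmarking a selection rule would add nothing to this decision.

She should calculate the heavy-atom deviation in the receptor's frame and inspect the main contacts, just as she intends. If the top pose meets her criterion, she should sign off the setup.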